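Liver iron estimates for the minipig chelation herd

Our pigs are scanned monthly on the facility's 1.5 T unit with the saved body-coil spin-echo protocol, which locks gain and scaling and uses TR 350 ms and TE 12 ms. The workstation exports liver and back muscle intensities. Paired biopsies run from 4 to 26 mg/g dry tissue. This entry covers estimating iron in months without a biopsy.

Calibrate on the undivided liver mean, S.

1. Fit ln(biopsy iron) = a + b × S. Our locked settings leave little for a muscle reference to cancel.
2. Report exp(a + b × S). At our short TR and iron levels, dividing by muscle can contribute more noise than it eliminates.
3. Fit liver/muscle as a check, switching only if its residuals are tighter, because the evidence for this default is modest.
4. Scan the phantom regularly and recalibrate after any setup change, since raw intensity has arbitrary units.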